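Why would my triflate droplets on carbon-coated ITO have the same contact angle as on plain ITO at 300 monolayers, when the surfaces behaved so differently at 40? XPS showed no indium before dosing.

Most likely, the liquid has lifted or displaced the carbon, so by 300 monolayers the droplets really are on ITO. Thin evaporated carbon, around 20 nm, can open up by roughly 100 monolayers of a short-chain imidazolium triflate, though the limit depends on the liquid and coating. The absence of indium shows that the coating was continuous before dosing, but says nothing about afterward.

Check between the droplets by SEM at 20,000 to 100,000×, looking for ITO grains, retracted carbon and pinholes containing tiny droplets. Confirm with AFM steps matching the coating thickness. In 3d near 445 eV and Sn 3d near 487 eV in XPS would support this, with the analysis area well inside the edges, but liquid can mask both. So also rinse a spare gently with isopropanol and remeasure, alongside an undosed, rinsed control.

If the carbon is intact, the droplets may be sitting on much the same surface in both cases, namely a thin layer of the ionic liquid itself. At 40, you're seeing nucleation and early growth, which depend strongly on how the substrate binds the ions and how easily they diffuse. Later, coalescence takes over, and the adsorbed layer can leave two surfaces with similar angles. F 1s from droplet-free areas would support this, provided you can resolve them. Different droplet densities or sizes at 40 also needn't imply different equilibrium angles.

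The third possibility is that the measurement can't resolve the difference. Small, merged droplets are often pinned, and angles from SEM or AFM can easily be uncertain by several degrees. Compare at least 20 droplets of similar diameter on each surface, ideally by gentle tapping AFM, at the same time after deposition.

I'd then dose both substrates side by side at 40, 70, 100, 200 and 300 monolayers to see whether they converge as the carbon opens. Compare angles only at doses the coating survives, away from its edges, where liquid can creep underneath. If it has failed at 300, report that value as an apparent angle on an altered surface and don't calculate adhesion from it. If you need high doses, try a thicker coating on plasma-cleaned ITO, and check it again after dosing.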